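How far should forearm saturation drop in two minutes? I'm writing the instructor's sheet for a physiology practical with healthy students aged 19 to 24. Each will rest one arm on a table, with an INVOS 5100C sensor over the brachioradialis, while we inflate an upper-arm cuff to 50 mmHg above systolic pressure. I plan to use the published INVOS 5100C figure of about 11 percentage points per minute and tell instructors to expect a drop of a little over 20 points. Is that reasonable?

Yes. The calculation is expected drop = rate × time, so 11 points per minute for two minutes gives about 22 points if the slope holds. A student starting at 70% would finish in the high 40s, with some variation from person to person.

A published rate can mislead when it is carried over to a different instrument. On the time-domain hDOS system, for example, resting forearm saturation falls only about half as fast as on the continuous-wave INVOS, and your sheet would promise twice the drop that appeared. A different probe geometry or muscle would also be a reason to try the value in a few volunteers first.

Your students, though, will be measured on the very model that the figure describes, and it applies to the resting brachioradialis of healthy young adults. There is nothing to convert.

Have them record a steady baseline, inflate the cuff, confirm that the finger pulse has gone, and subtract the two-minute reading from the baseline. Put "a little over 20 points" on the sheet as planned.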